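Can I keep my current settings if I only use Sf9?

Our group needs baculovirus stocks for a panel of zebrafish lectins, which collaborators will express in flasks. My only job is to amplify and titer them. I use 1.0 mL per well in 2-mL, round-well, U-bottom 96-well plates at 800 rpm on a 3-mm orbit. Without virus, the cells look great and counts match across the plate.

Best answer: Go up to about 1,200 rpm, even for amplification alone. Infection swells Sf9, and 25% more diameter means roughly 1.6 times faster sinking. They can therefore settle at 800-1,000 rpm and give irreproducible stocks, however well they grew beforehand. Don't slow down for fear of shear.

That speed is one lab's recommendation, so check it on visibly swollen cells at 1.0 mL. Immediately after stopping, look for sediment and count the upper liquid, then resuspend and recount. An increase indicates settling. Also confirm that viability holds and the seal stays dry.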